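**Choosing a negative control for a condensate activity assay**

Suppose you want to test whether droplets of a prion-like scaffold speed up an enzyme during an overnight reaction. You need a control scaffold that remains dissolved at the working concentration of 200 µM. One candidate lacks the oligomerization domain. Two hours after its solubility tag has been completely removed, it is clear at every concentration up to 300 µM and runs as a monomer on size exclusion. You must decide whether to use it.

Qualify the control over the whole reaction period. A weakened prion-like scaffold may remain clear and monomeric for roughly 10–12 hours after cleavage before separating, so this candidate could form droplets midway through the assay and mask a real effect. Its threshold is still unknown.

Cleave concentration series of both scaffolds in assay buffer, seal them at once against evaporation, and keep them at the reaction temperature. Compare them together after at least 12 hours, and again at 24. Accept the candidate only if 200 µM remains clear beyond the reaction's full duration.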